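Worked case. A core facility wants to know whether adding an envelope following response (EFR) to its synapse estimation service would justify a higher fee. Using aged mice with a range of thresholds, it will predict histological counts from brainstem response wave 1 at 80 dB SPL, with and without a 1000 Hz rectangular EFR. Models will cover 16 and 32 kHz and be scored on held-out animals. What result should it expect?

An extra predictor can flatter a model through overfitting, but scoring on unseen animals takes care of that.

The weakness lies in the baseline, which is measured only at high intensity. When a stimulus is made strong to escape one source of variation, some useful variation may be lost as well. Any second test that recovers it will appear to offer something unique.

Here, 80 dB limits the contribution of outer hair cells but gives a poorer account of synapses, possibly because fiber loss degrades softer responses more. The EFR will probably look like a worthwhile addition, and clients could pay for accuracy that was mostly available by turning down the tone.

For broad synapse loss, wave 1 amplitude at 60 dB SPL beats that at 80 even across mixed thresholds, and is roughly level with the best EFR. Combining the two then gains only about 0.1 to 0.2 synapses per inner hair cell. As these expectations rest on a single strain, the facility should record 60, 70 and 80 dB, verify that 60 is measurable in its worst ears, and select the level within training folds. It should then price the EFR by its improvement over that baseline.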